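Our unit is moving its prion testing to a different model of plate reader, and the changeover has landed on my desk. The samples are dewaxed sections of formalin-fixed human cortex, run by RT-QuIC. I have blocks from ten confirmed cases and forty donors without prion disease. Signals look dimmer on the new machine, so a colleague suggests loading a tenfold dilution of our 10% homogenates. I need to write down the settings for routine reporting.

That suggestion means 10⁻² tissue. Dewaxed brain will probably amplify there, but negatives may also fire. Some laboratories see this and others don't, so my forty negatives must settle it for us. I'll address dimness through the gain, then lock the reader settings.

Clean cutting comes first. Every block gets a new blade to remove its face and another for the sample. I'll titrate cases, including weak ones, and negatives from 10⁻² to 10⁻⁸. Any reacting negative gets recut that way and retested before I choose anything. Random signal may fade on a rerun, whereas microtome carry-over can persist and push me into diluting too far.

Then I'll fix the single dilution that separates the groups best, trying 10⁻⁴ first, which is 1:1,000 of our homogenate. Each sample's score is its mean peak fluorescence over four wells. The old threshold won't transfer, so I'll recalculate it as the negatives' mean score plus five standard deviations. Positives must exceed it with at least two wells rising. Independent known blocks will check these settings before we switch.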